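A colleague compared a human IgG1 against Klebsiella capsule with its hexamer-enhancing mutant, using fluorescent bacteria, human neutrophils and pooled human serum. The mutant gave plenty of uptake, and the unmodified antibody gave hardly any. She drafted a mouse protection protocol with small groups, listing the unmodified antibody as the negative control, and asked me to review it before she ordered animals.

The draft could mistake a protective antibody for an inactive one and overstate the mutant's lead. Wild-type IgG1 that does little with human complement can work with mouse complement. She should repeat both titrations with human neutrophils in 2.5% serum from her mouse strain, including that serum heated at 56°C for 30 minutes as a control. If the curves move closer, she should plan for a smaller effect. The evidence comes from one pneumococcal antibody family, so Klebsiella needs this direct check. Either way, her negative control should be an irrelevant IgG1.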